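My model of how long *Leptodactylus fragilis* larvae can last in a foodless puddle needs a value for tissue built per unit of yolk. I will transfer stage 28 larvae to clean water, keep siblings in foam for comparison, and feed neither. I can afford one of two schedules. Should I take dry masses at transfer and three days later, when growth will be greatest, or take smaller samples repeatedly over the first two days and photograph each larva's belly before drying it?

Take the repeated samples with belly photographs. By two days in apparently clean water, larvae of this stage have no visible yolk and their guts are full of brown material, while their smaller siblings in foam still hold abundant yolk. They probably swallow something. Whether it adds growth is uncertain, but a three-day mass would credit any such gain, and the gut contents themselves, to yolk. Your model could then overestimate what larvae achieve without food.

Sample both groups at transfer and at matched times, for example after 6, 12, 24 and 48 hours. Score yolk and other gut contents separately in each photograph, then separate yolk from body, dry both and weigh them. Find the last sampling time before anything besides yolk appears in the guts. From transfer to that time, divide the gain in yolk-free dry mass by the loss of dry yolk.

Describe any later size advantage with both yolk use and incidental feeding as possible contributors, and put only the early conversion value into your model.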